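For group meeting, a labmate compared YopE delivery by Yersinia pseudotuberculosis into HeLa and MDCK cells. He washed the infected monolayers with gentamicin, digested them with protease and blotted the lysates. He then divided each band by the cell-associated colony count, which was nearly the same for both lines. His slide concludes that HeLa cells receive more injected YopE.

That conclusion is premature. Equally adherent bacteria can enter one line severalfold more often, and their YopE escapes digestion. His denominator combines bacteria inside and outside, so it cannot correct this.

He should antibody-label surface bacteria in parallel infections, fix and permeabilize, then label every bacterium in a different color. Singly labeled bacteria are internal. After counting both groups per cell, he should compare their HeLa-to-MDCK ratios with the YopE ratio. If YopE tracks internal bacteria, the slide should report greater cell-associated effector with greater uptake. Similar or negligible uptake would leave his interpretation reasonable.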